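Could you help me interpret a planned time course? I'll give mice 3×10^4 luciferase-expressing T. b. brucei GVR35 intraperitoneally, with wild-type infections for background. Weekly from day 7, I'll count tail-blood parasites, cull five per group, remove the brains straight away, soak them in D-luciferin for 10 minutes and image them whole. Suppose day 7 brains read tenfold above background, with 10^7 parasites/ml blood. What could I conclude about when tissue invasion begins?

Imagine that you report invasion by day 7, and histology later shows almost no parasites outside the vessels. Your wild-type controls would still have looked perfect, because they only show how much light a brain gives without luciferase. The step they cannot check is removing the brain with its blood still inside. Trypanosomes in that blood remain alive, take up luciferin and glow just as tissue parasites do.

The size of that contribution matters. An unperfused mouse brain retains very roughly 5 to 15 µl of blood. At 10^7 parasites/ml, that means about 50,000 to 150,000 parasites. Soaking will not flush the capillaries, and although limited luciferin penetration and absorption by haemoglobin will dim the signal, the surface vessels are especially well placed to receive substrate and emit light. Background is very low, so even a fraction of those parasites could plausibly give a tenfold rise. Later readings could also mislead by rising and falling with the waves of parasitaemia.

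A second, smaller difficulty is that whole-brain imaging cannot separate parenchyma from adherent meninges or choroid plexus, where parasites can arrive earlier. That matters once the blood contribution has been removed.

You could therefore conclude that the day 7 sample contains live parasites, but not that tissue invasion has begun. Blood is the likeliest source of much or all of the light, although early invasion is not excluded. I would perfuse transcardially with glucose-containing saline under terminal anaesthesia before removing the brains, and compare perfused with unperfused animals on day 7, expecting a large fall. Imaging about 10 µl of each mouse's blood will give a rough guide to what its vessels could contribute. Then date invasion from the first perfused brains with persistent signal, confirmed by sections showing parasites outside CD31- or laminin-stained vessels.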